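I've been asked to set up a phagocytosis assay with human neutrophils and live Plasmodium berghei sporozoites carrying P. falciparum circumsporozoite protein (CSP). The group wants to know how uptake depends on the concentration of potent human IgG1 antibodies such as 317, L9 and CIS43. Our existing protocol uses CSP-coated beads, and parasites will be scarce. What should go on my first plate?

My instinct is to borrow the bead doses, but that would leave out concentrations where parasites are readily engulfed. Bead uptake mostly disappears below 100 ng/mL, while these antibodies drive strong sporozoite uptake at 5 ng/mL. Whether the target or the handling accounts for that is unsettled. Either way, I can rank antibodies with beads, but parasite doses have to come from parasites.

I'll spin 10,000 sporozoites with antibody at 2,500 g for 7 minutes and shake for 25 minutes at 37°C. Without washing, I'll add 10,000 neutrophils, spin at 2,500 g for 5 minutes and incubate for 25 minutes. Uptake must clearly beat a matched Fc-silent N297G antibody.

My first plate will carry both targets, treated identically, at 0, 5, 100 and 1,000 ng/mL, with viability checks at the upper doses. If parasites need more than 5 ng/mL, I'll shift upward. If they respond there, I still won't know where their curve levels off, so I'll next titrate from 125 to 0.04 ng/mL and keep one 1 µg/mL point.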